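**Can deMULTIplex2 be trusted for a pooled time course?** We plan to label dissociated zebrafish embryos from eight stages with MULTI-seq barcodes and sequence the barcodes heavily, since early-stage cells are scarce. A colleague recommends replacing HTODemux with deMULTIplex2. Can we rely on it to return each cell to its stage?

Stage calls come from each droplet's barcode counts, with two positives marking a doublet. In CellPlex-tagged lung tumour cells, HTODemux and GMM-Demux reject more singlets as doublets once depth passes an optimum; your embryos could suffer likewise. Like demux_tags, deMULTIplex2 ranks among the most accurate across depths, but it has no advantage in catching real doublets. Run it beside HTODemux on 1%, 10%, 50% and 100% of tag reads, watching for climbing doublet calls. Use it for the time course if its calls plateau, few cells remain unassigned, and genotypes or loading suggest few missed doublets.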